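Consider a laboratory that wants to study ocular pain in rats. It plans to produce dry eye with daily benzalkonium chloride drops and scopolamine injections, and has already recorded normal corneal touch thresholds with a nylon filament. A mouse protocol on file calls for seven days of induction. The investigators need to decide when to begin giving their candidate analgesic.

The starting day should come from a pilot lasting at least three weeks, because sensitivity can reverse direction under constant exposure. Guinea pigs receiving 0.2% benzalkonium chloride plus scopolamine have injured, almost insensible corneas near day 10, yet are hypersensitive by day 21 while still being dosed. A borrowed one-week schedule therefore risks a baseline opposite to the intended condition, followed by a natural shift that obscures any drug effect.

That course has been described by only one laboratory, and neither its dates nor its doses can be assumed to suit rats. Agree on doses, veterinary checks and humane endpoints, then follow induced rats and saline controls with serial slit-lamp examinations, tear measurements and touch thresholds. Record blinking and eyelid opening before contact tests. If numbness appears, continue where welfare permits, since it need not mean lasting denervation.

Set the baseline when any edema and ulcers have largely resolved, dryness persists, and sensitivity exceeds control values. Maintain induction throughout treatment, include a concurrent vehicle group, and accept reduced sensitivity as analgesia only if the cornea has not worsened.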